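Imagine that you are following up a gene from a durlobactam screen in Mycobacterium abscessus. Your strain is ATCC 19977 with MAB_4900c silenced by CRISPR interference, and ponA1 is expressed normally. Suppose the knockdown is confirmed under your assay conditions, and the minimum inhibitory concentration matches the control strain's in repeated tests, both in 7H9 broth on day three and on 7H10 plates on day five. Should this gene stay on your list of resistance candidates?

You should hesitate whenever a negative durlobactam result rests on broth alone. PonA1 loss barely shifts the three-day broth MIC, although it raises the five-day agar MIC more than sixteenfold, and some mutants with normal ponA1 escape broth detection too. But look at what you already have. The day-five plates are the very test that would reveal such resistance, and they show no shift either. Your broth reading was right. Record that this knockdown leaves the durlobactam MIC unchanged under both conditions, and take the gene off your list.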